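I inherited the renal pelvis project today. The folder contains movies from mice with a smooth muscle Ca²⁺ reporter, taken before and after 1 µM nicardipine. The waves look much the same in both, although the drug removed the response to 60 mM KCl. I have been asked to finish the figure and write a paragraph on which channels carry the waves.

I am tempted to write "L-type independent", but Cav1.3 could be escaping nicardipine. The KCl control cannot exclude that, because depolarisation improves the block. Had we picked 1 µM isradipine, I might be looking at no waves and drafting the opposite claim, possibly through its T-type action.

What I need most is a side-by-side comparison. I will run nicardipine, isradipine, the T-type blocker TTA-A2 and timed vehicle, piloting three mice each. I will climb tenfold from 1 nM to 10 µM, waiting ten minutes and imaging for five.

From space-time maps, I will express every wave's distance as a percentage of that recording's longest, then average per mouse. I also want proximal and distal frequency and amplitude, plus wall motion in case contractions persist unseen.

If both dihydropyridines work below 1 µM, I can argue for L-type dependence. If only isradipine works, my caption will say "isradipine-sensitive", with Cav1.3 and T-type block as untested candidates. TTA-A2 will tell me whether T-type channels seem to contribute, but naming a subtype needs genetics.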